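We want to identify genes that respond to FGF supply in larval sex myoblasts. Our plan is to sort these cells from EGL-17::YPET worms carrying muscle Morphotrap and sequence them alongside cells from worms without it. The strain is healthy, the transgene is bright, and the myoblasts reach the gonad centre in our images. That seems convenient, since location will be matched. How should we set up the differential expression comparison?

Uniformly normal migration in your supposedly depleted strain is the warning sign. A bright transgene shows expression, but Morphotrap can fail to collect EGL-17::YPET even though it recognises this kind of tag. You could end up sequencing two populations with the same FGF supply.

Before sorting, check whether ligand accumulates on muscles near the source. If it does not, express a single copy of the EGL-17 receptor isoform, EGL-15(5A), from the myo-3 promoter. Require muscle-associated ligand that is absent from controls after subtracting gut autofluorescence. Confirm this with your own tag, since the existing evidence comes from mNeonGreen.

Next, quantify ligand inside myoblast outlines in z-projections. Use only correctly positioned cells, match stages, and compare genotypes with a Mann–Whitney test. This separates depletion from distance to the source.

Proceed once supply is demonstrably lower, and label the condition as partial depletion. Roughly half the cells will be misplaced, so a sorted pool will mix effects of ligand and location. Validate candidate genes by imaging correctly positioned cells in both strains.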